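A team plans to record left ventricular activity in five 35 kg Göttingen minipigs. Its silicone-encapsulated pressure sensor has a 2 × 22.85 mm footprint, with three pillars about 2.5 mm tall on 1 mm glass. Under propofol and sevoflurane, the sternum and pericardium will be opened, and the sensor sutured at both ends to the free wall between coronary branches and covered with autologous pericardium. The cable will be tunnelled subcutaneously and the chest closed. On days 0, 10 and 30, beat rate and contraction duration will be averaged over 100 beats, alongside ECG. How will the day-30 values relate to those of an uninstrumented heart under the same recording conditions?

Day-30 beat rate and contraction duration should be close to those of an uninstrumented heart under the same conditions.

Rate is set by the sinus node and autonomic tone, while contraction duration depends mainly on rate, myocardial calcium handling and loading. The stiff sensor will provoke local fibrosis and adhesions, but to shift these timings it would have to restrict filling, disturb conduction or injure substantial muscle. It covers under half a square centimetre, roughly 1% or less of the left ventricular surface, and avoids the coronary branches. Acute surgical effects should have largely subsided by day 30. A fibrous capsule may change signal amplitude, but should largely preserve each beat's timing.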